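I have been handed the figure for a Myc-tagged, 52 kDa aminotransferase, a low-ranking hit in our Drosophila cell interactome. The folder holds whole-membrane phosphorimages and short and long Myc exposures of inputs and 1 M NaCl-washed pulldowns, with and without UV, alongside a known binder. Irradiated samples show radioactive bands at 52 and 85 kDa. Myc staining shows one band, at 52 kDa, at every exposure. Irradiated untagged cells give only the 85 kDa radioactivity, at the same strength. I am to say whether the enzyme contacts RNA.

The 85 kDa label is just as strong without the tag, and that settles how I treat it. With a weak hit, label at an odd size can come from a rare form of the protein that binds well, and then each form needs its own score. Such a form would react with the Myc antibody, and its label would be missing from untagged cells. This band meets neither condition. It is background from the purification, so I can read the experiment at the expected mass as usual.

First, I will confirm that the known binder is labeled, which tells me that crosslinking and the kinase reaction worked.

Second, I will align the phosphorimage with the Myc image of the same membrane and check that the 52 kDa signals coincide. Both are already absent from the untagged lane.

Third, I will inspect the unirradiated pulldown. It should contain a similar amount of enzyme without label. Radioactivity there would make me suspect direct phosphorylation of the protein.

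Fourth, I will box the 52 kDa band, subtract background from the same position in the untagged lane, and divide by the Myc signal on an unsaturated exposure. The 85 kDa counts stay out of the calculation. I won't interpret the ratio as an affinity, because it also depends on how readily the RNA crosslinks and takes up label. Even a faint band can represent real binding.

Finally, I will show the uncropped membrane and mark the upper band as tag-independent background. There is no extra Myc species whose origin needs explaining, so I have no reason to test for cleavage in the lysate or move the tag.

If the 52 kDa label depends on UV, I will write that the enzyme crosslinks to RNA in these cells.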